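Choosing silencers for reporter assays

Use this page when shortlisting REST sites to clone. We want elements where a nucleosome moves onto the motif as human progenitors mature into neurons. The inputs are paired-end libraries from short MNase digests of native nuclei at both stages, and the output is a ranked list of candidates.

1. Avoid ranking on 130–200 bp coverage, because REST-bound motifs can yield 122–137 bp fragments and already look nucleosomal.
2. Score those fragments separately from flanking nucleosomes, using 162–188 bp for the latter. Skip 138–161 bp, where the signals may mix.
3. Verify the boundaries on a progenitor length-versus-position plot, since laboratories disagree about central protection.
4. Confirm candidates with REST ChIP at each stage and H3 ChIP at two digestion strengths. Size cannot establish replacement, and long fragments can miss fragile nucleosomes.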